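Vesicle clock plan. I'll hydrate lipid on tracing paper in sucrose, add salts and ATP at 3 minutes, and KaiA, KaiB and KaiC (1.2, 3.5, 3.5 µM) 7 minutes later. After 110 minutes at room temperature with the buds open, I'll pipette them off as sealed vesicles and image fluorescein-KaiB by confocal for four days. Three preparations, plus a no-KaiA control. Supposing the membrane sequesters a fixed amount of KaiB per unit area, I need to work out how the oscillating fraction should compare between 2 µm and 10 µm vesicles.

Your supposition makes this a surface-to-volume problem. A sphere has 6/d of area per unit volume, so a 2 µm vesicle loses five times as much KaiB concentration to its membrane as a 10 µm one. Your 3.5 µM is about 2,100 molecules per µm³. Purely for illustration, binding 350 molecules per µm² would remove half the KaiB in the small vesicles but only a tenth in the large ones. Since the clock needs enough free KaiB relative to KaiC to sequester KaiA, the small vesicles reach failure first.

Loading could confuse this if the two sizes filled differently. With a rough diffusion coefficient of 40 µm²/s and a short neck 100 nm wide, a 10 µm bud equilibrates in a few minutes and a 2 µm bud in about a second. Exchange would have to be tens of times slower to leave the large buds substantially underfilled after 110 minutes. Unusually narrow necks may add scatter, but slow filling would penalize the large vesicles, so it would not create the predicted trend. Initial lumen fluorescence will help you check it. Exchange with the bath could also replenish some bound KaiB before sealing, which would soften the size effect without reversing it.

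Counting noise is a smaller concern. Even a 2 µm vesicle holds roughly 3,000 KaiA monomers and 1,500 KaiC hexamers, giving random variation of only a few percent, which matters only very near the threshold.

You should expect a lower oscillating fraction at 2 µm than at 10 µm, with relatively more KaiB at the rim of the small vesicles and no sustained rhythm without KaiA. The fractions need not differ fivefold, because the gap depends on how close the binding pushes free KaiB to the oscillation threshold.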